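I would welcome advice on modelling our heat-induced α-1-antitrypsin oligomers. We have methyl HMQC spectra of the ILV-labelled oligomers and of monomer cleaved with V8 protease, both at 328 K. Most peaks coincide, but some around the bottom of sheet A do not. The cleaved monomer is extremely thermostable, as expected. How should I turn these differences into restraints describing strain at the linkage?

Methyl shifts near the bottom of sheet A depend on how long the inserted strand is. V8 protease (Glu-C) cleaves at P5–P4, shortening it by four residues, which alone produces changes reaching roughly 0.3 ppm. High thermostability does not exclude this. Before modelling anything, remake the monomer with a P1–P1′ cut.

Following a small test digest, combine bovine chymotrypsin and antitrypsin at 1:1.5 by moles and leave them overnight at 37 °C. Be generous with starting material, because a large share becomes covalent complex. Quench with serine protease inhibitors, then elute from an anion exchanger with 0–1 M NaCl in 20 mM Tris, pH 8.0. Keep fractions containing only cleaved protein by SDS-PAGE.

Acquire at 328 K in the oligomer buffer. Carry over your V8 assignments, beginning with peaks within 0.05 ppm in ¹H, and calculate Δδ = √[ΔδH² + (ΔδC/4)²] against each monomer. Discard differences that disappear with the chymotrypsin product. Expect few to remain, and treat those as only indirect evidence about the linkage.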